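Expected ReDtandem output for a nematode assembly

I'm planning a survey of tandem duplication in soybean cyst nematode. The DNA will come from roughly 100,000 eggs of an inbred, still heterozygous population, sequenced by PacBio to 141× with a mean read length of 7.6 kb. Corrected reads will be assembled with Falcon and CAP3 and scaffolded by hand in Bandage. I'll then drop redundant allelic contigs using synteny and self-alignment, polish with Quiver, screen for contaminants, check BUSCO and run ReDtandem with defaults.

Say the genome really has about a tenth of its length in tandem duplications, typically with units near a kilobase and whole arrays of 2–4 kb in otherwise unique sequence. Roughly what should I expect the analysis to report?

You should expect ReDtandem to report roughly a tenth of the assembly as tandemly duplicated, probably a little less, with units clustering near 1 kb and most arrays holding two to four copies. For an assembly of roughly 120–150 Mb, that means something like 12–15 Mb spread over several thousand arrays.

The main reason is that your reads are longer than the arrays. A 7.6 kb read can cross a whole 2–4 kb array and anchor in unique sequence on both sides. At 141×, dozens of reads should do so at a typical locus, so copy number and order are observed directly and the assembler has little reason to collapse or expand them.

With a heterozygous pool of eggs, one might wonder whether alleles or misjoined reads could be placed side by side and mimic duplications. To shift the total appreciably, that would have to create megabases of false repeats against the evidence of all those spanning reads. Divergent alleles mostly emerge as separate contigs, which your synteny and self-alignment step removes. Occasional errors at contig joins would be too few to change the overall picture.

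Kilobase units are also well suited to detection by self-alignment, particularly after polishing. The default settings may miss the shortest or most diverged copies and trim some boundaries, which accounts for the slight shortfall, but the reported fraction should be a fair estimate of the real one.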